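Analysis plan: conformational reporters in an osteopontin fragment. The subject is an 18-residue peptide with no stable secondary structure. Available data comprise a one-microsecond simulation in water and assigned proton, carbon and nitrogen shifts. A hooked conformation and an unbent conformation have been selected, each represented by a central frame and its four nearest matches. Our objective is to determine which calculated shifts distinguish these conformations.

Solvent treatment. Shieldings will be calculated without explicit water. Retaining hydration shells would improve absolute amide proton values, but at five frames per conformation their random arrangements could eliminate most of the separation. We accept the continuum's bias because it should largely drop out of differences.

Calculations. Frames will undergo PM7 relaxation within a frozen first shell, which will then be removed. UCBShift-X, SPARTA+ and PPM will be run first, as they should discriminate no worse than DFT for the nuclei they cover. GIAO shieldings will follow, using ωB97X-D3/cc-pVDZ and COSMO (ε = 78.4).

Decision rule. No nucleus will be excluded by atom type. A reporter must satisfy |mean_A − mean_B| / √[(s_A² + s_B²)/2] > 3.29, where s denotes the standard deviation within a conformation. Agreement among methods will raise priority, and amides exchanging water for internal hydrogen bonds will be marked provisional. Measured shifts will serve only to reveal offsets.

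Verification. Because the evidence is sparse and inconsistent across laboratories, the analyst should repeat several residues with waters retained and compare numerators and denominators separately.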